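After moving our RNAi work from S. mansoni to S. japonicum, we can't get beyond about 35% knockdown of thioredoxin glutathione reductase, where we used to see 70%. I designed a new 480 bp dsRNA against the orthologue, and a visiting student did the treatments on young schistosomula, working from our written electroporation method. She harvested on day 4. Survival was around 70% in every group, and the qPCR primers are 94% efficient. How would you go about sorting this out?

My first bet is a difference in delivery between your written method and what your lab actually does. Species, construct and operator all changed together, so I wouldn't blame S. japonicum yet. Even survival argues against selective loss of silenced worms, and your primer efficiency is fine.

I'd work through these in order:

1. Check delivery. Ask the student to describe exactly what she did, especially whether she washed the larvae after the pulse or changed the medium early. In newly transformed S. mansoni, days of soaking in leftover dsRNA can do most of the silencing, probably through ingestion. This varies between labs and may differ in S. japonicum, so compare pulsing then washing, pulsing with the dsRNA left in, and soaking alone. Confirm dose, buffer, cuvette gap and waveform too. A usual starting point is one 20 ms square pulse at 125 V in a 4 mm cuvette, followed by culture in about 30 µg/ml dsRNA.
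2. Test the timing. Day 4 may miss the lowest point in this species, so sample on days 2, 4 and 7.
3. Examine the dsRNA. Look for a clean 480 bp band of the expected intensity, and sequence the template to confirm it matches your strain. If both are fine, make a second, non-overlapping construct, because regions differ in potency.
4. Check where the qPCR primers sit. If the amplicon lies within the dsRNA, carryover of dsRNA or its DNA template can mask knockdown. Rerun your existing cDNA with primers outside it and a second reference gene. Do this now, as it needs no worms.

Then split one batch of larvae between the student and someone who used to get 70%, with both constructs and an irrelevant dsRNA in triplicate. If possible, have both people treat S. mansoni with the old dsRNA too. A gap between operators points to handling, one weak construct to design, and poor results only in S. japonicum to species-specific conditions.

In that last case, try doubling the dose, soaking older feeding larvae for a week, or using two or three siRNAs. Measure TGR activity as well, since protein loss can lag well behind the transcript.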